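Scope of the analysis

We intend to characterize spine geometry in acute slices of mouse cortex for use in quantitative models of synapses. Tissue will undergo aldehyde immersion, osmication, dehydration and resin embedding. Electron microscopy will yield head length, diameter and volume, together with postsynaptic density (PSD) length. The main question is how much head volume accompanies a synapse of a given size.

Rationale. Relative to high-pressure freezing, chemical processing leaves heads roughly 20% narrower, with no detectable difference in PSD length. Volume per synapse could therefore differ almost twofold, and a global rescaling would distort the PSDs. This is known for layer 2/3 somatosensory slices from three-week-old mice in ice-cold 4% paraformaldehyde and 0.5% glutaraldehyde. Results from different laboratories are mixed, so we will adopt no correction without checking our material.

Stage 1. Every analysis will be run on raw data and on a copy with head length and diameter at ×1.22, head volume at ×1.81 and PSDs at ×1. The volume figure presumes equal scaling on all axes and compounds any error in the linear figure. If our conclusions are the same, we will report raw values and go no further.

Stage 2. Should a conclusion change, tissue from several animals will be dissected in medium of confirmed isotonicity. Within minutes, half will enter fixative and half will be high-pressure frozen for freeze-substitution. A blinded observer will measure a few hundred head cross-sectional areas and PSD lengths in each half.

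Stage 3. Because overlapping distributions are expected either way, we will judge each animal's frozen-to-fixed ratios of medians. Tight grouping around 1 will mean retaining raw values. A consistent shift exceeding the scatter will trigger Stage 4. Any other pattern will require more animals.

Stage 4. We will fit the multiplier k for fixed head areas that gives the lowest χ² between fixed and frozen distributions. Head length and diameter will be multiplied by √k, and volume by k^(3/2). PSDs will receive a separate factor only if their lengths differ.

Reporting. These steps cannot separate processing shrinkage from preserved dissection swelling, and neither proportional change in all heads nor improved model accuracy is established. We will describe neither size as native. Conclusions resting on absolute head size will appear both uncorrected and with our factors or, failing calibration, at head volumes of ×1 and ×1.81.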